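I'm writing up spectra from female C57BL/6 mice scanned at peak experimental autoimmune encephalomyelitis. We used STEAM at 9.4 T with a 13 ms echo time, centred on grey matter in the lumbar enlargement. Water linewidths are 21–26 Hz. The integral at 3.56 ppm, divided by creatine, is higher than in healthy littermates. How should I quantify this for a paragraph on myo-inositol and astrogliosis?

Your voxel sits in tissue that uses glycine heavily as a neurotransmitter. Its singlet probably accounts for most of that integral and is the likelier source of the increase. The nearest myo-inositol multiplet is only about 15 Hz away, so integration cannot distinguish them at your linewidths.

Start with a basis simulated for your STEAM timings that contains both molecules, and set the upper fitting limit to 4.2 ppm. Keep estimates whose Cramér-Rao bounds are within about 15%, giving the count for each group. Myo-inositol may be the one you lose, in which case say that its change could not be determined. Claim that it rose only if its other signals, including 4.06 ppm, agree. Check creatine against water too.

The assignment has limited support, so test it. Removing glycine should clearly worsen residuals at 3.45–3.65 ppm in cord but not hippocampus. In phantoms and a few mice, glycine should also outlast myo-inositol at a 30 ms echo time.

If glycine is raised, write about altered amino acid metabolism. Astrogliosis needs its own histological evidence.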